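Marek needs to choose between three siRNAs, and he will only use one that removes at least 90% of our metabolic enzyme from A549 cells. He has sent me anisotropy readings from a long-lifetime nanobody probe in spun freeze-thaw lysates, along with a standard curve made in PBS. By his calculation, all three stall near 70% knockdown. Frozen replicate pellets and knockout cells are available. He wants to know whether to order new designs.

His decision rests on the lowest readings, where a false baseline matters most. These supernatants still contain DNA and RNA, which can make unbound probe tumble slowly. A PBS curve would translate that into leftover enzyme, so even complete knockdown could look partial.

Subtracting a blank would leave the measuring range compressed, so I want the nucleic acids cut up first. The replicate pellets will go through three freeze-thaw cycles in EDTA-free buffer with 5 mM MgCl2, then 90 minutes with Benzonase at 37 °C, then a hard, cold spin. I don't know how much this will help in A549 cells. I'll find out by comparing a same-dye irrelevant nanobody in treated and mock-treated lysate, adding nuclease until its reading settles. A blot will tell me whether our enzyme stays soluble and intact.

Next I'll rebuild the standards in digested knockout lysate, matching total lysate across wells and subtracting the irrelevant probe's readings. If 3.3 times the blank standard deviation divided by the slope is below a tenth of the untreated level, I can assess his cutoff. The order should wait until then.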